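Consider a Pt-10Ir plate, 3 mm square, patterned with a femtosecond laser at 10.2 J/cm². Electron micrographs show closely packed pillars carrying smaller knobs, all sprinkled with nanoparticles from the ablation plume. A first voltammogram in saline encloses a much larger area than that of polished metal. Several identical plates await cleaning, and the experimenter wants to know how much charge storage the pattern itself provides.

The customary approach is to sonicate for a minute in ethanol and attribute the whole decrease to debris. This assumes that the pillars survive, yet they can lose features as large as 5–10 µm.

Define Q as ∫|I|dt over one cycle divided by geometric area. Storage grows with wetted surface, so approximately

Q(uncleaned) = T + P,

where T comes from texture and P from unstable particles. Cleaning removes P along with some texture, L, giving

Q(cleaned) = T − L.

The decrease is therefore P + L, which voltammetry cannot split. A plateau with longer sonication shows only that L has stopped growing, and a final micrograph shows only the abundant survivors.

It follows that we must minimize L and look for it directly. Spray with CO₂ snow at about 30° to the stage, which gives similar stability with fragments up to 2–4 µm. Image matching sites before and after, and select the weakest spray that eliminates the particles. Confirm stability by cycling alongside uncleaned plates. Those sizes are thinly documented, so measure yours, and expect Q still to fall somewhat below T.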